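A worm biologist might reasonably expect strains with apparently normal skins to need equal digestion before antibody staining. For unknown reasons, they do not. A treatment that opens one strain's larvae can leave another's sealed, so that proteins inside appear to be missing.

Biochemists make a similar bet when they add a wall-digesting enzyme to intact bacteria. Sheltered stretches of wall probably survive, dragging unwanted proteins into the purified product, and digesting after detergent can give a cleaner result. The symptoms differ, but both warn that adding a reagent does not ensure its arrival.

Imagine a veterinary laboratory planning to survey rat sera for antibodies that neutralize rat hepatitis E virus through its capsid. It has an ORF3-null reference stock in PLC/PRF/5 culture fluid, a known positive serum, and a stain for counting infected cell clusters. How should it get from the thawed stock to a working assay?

Here too, success depends on what surrounds the target. Hepatitis E particles can leave cells cloaked in membrane, which excludes antibodies as a worm's skin does. A survey using cloaked particles would undercount exposed rats.

Because the ORF3 protein normally drives this wrapping, its absence looks reassuring. Yet in the related genotype 3c virus, PLC/PRF/5 cells release the knockout abundantly and still wrapped. The rat virus should be suspected of the same until tested.

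The laboratory should pilot the stripping used for wild type: 1% sodium deoxycholate, a detergent, for 2 hours at 37°C, followed by ultrafiltration. It should then remeasure infectivity and test the positive serum against equal infectious doses of treated and mock-treated stock. If treatment reveals or strengthens neutralization, the whole survey needs stripped virus.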